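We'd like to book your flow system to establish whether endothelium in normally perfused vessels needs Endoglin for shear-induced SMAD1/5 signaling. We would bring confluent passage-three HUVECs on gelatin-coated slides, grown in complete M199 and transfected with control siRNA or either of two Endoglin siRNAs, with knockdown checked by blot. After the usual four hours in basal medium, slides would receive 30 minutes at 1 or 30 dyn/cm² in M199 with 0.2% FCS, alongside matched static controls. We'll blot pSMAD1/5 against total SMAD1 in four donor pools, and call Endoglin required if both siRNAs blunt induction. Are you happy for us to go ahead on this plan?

Two siRNAs with knockdown confirmed by blot make an off-target explanation unlikely, and four donor pools guard against an unusual donor. Thirty minutes suits SMAD1/5 phosphorylation, while matched static slides will separate a lower baseline from a weaker response to flow. Your two shear levels are far apart, but they cover low venous and high arterial conditions, and you aren't trying to map a response curve.

What gives me pause is the step from 0.2% FCS to normally perfused vessels. Shear activates this pathway largely by making cells more sensitive to BMP9 and BMP10, which signal through ALK1 with Endoglin as a co-receptor. Serum is your main source of those ligands, so after four hours in basal medium, your cells would meet flow with a small fraction of what blood supplies. That is where a co-receptor that helps capture ligand should matter most. At circulating concentrations, ALK1 might receive enough ligand to respond to flow without it.

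Both siRNAs could therefore blunt induction convincingly in every pool, yet reveal a requirement that exists only when ligand is scarce. Endoglin may well be needed in both settings, but none of your controls can tell you, because they all share the same medium. Simply replacing that medium would lose something too, since low serum gives you a quiet baseline, and more ligand could raise static phosphorylation until there is little room for induction.

So I'd book the system with one addition. Keep your starvation step and 0.2% arm, and run the same siRNA and shear comparisons in medium supplemented with BMP9 at a plasma-like level, a few tenths of a nanogram per millilitre, with its own static controls. If both siRNAs blunt induction there too, you have support for a requirement at physiological ligand levels, within the limits of HUVECs. If induction returns, conclude that Endoglin sensitizes the response when ligand is limiting. If even control cells show no further rise with flow, restrict your claim to the low-serum condition.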